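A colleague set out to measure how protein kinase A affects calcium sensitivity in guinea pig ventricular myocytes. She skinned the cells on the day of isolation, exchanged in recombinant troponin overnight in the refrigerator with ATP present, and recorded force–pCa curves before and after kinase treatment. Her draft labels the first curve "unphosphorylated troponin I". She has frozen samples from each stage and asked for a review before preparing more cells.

It is customary to treat exchanged cells as unphosphorylated, but that assumes the new protein stays unchanged overnight. Fresh preparations probably retain kinases that use ATP even at 4 °C. Her baseline could hold nearly one phosphate per troponin I, making the kinase effect look too small.

She should add lambda phosphatase between exchange and the first curve. After three washes in ATP-free rigor buffer and three in EGTA-free rigor buffer with 1 mM MnCl₂, the cells need an hour at room temperature in the latter with 3,000 units/mL enzyme. Recording should directly follow three ten-minute washes in relaxing solution. Treating the evening before would let phosphate return.

Support for this is limited and comes from rat, so she should first run her frozen samples on a Phos-tag blot. If exchanged cells are already below about 0.1 mol Pi/mol, her label stands. Otherwise she needs the treatment, and her draft should explain that it also strips other myofilament proteins, which may then contribute to the response.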